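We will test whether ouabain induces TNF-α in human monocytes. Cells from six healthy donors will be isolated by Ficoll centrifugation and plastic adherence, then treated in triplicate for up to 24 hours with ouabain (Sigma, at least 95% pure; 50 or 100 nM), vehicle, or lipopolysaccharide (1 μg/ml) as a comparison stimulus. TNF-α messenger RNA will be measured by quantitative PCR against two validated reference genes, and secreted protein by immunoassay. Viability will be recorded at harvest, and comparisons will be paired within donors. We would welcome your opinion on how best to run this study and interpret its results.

Monocytes respond to traces of endotoxin, so it is reasonable to ask whether a contaminant in 95% pure ouabain could produce the response. However, 100 nM ouabain is only about 60 to 70 ng/ml. To deliver roughly 10 pg/ml of endotoxin, near the threshold for a response, the powder would need to contain more than 1,000 endotoxin units per milligram. That is implausible for a purified small molecule, and any background from serum or plastic is shared with the vehicle wells.

The doses suit human cells, whose sodium pump is inhibited in this range. Prolonged inhibition can injure cells, so the planned viability readings belong beside each cytokine result. Sample at about 2, 6 and 24 hours, since messenger RNA can peak well before protein has accumulated. Rest the cells for the same period after adherence, and match the solvent across wells.

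Average the triplicates and analyse six paired donor values, using ΔCt and log protein concentration and allowing for the multiple doses and times. Lipopolysaccharide confirms that each preparation can respond, but ouabain need not approach its effect.

The study is sound as planned. A consistent rise in both transcript and secreted protein over vehicle, with viability preserved, would show that ouabain induces TNF-α in these monocyte cultures. No rise despite a good lipopolysaccharide response would argue against substantial induction at these doses and times.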